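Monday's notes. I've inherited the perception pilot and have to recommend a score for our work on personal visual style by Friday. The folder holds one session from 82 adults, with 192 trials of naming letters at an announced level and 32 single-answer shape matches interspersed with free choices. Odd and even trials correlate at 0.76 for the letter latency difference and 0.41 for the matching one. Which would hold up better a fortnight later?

Both halves of a session share a person's passing state, so their agreement cannot tell me what lasts. I need retest ≈ stability × reliability, with reliability = 2h/(1+h) for split-half h. Announced-level tasks have stability around 0.4, giving me 0.4 × 0.86, or about 0.35. Undirected matching latencies can retest near 0.7, and my corrected 0.58 is too shaky to exclude that, given eight trials per median at best. I'll recommend matching. Its evidence base is small, so I'll book a repeat session and bootstrap both retest correlations before we commit.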